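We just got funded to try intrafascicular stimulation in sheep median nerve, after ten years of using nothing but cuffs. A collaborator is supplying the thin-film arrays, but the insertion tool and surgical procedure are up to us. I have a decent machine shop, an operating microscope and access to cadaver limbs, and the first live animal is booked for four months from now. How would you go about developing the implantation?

I'd start by pulling the array through the nerve behind a needle, as is done with transverse intrafascicular (TIME) electrodes, because a film under tension can't buckle. Ask your collaborator now for a leader loop, anchoring tabs and twenty or so dummies, and try to visit a lab that uses the method.

Spend the first month on fresh cadaver limbs, since fixation changes penetration. Use your cuff exposure, and section the nerve to map its fascicles. Try sharpened tungsten needles of 75 to 125 µm with a 10-0 suture leader, and machine a grooved nerve support and micrometer-driven needle guide. If the nerve rolls or flattens, open a small epineurial window. If the arrays can't be pulled through, use a removable shuttle. Even a sharp tip can skate or move with the nerve, so size the shuttle for buckling as a fixed-free column (K = 2), which takes about eight times the bending stiffness a pinned tip would need. Add a margin above the penetration force you measure in the cadavers.

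In month two, work on anchoring, since small movements that a cuff tolerates will displace these contacts. Suture the tabs to the epineurium, leave a slack loop, and anchor the cable to fascia. Cycle the limb, then check continuity and section for contact position. A loose cuff makes a handy protective cover.

In month three, rehearse the whole operation, including sterilization and tunneling, until you get five good placements in a row. Keep month four spare. If possible, make the first animal terminal, to assess bleeding and EMG recruitment before committing to chronic implants.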